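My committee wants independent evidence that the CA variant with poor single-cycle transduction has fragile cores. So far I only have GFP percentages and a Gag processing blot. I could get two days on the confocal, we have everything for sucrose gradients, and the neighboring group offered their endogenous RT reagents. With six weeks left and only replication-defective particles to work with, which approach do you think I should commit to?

Commit to endogenous RT with an IP6 titration. It works on replication-defective particles, is independent of entry and GFP expression, and fits comfortably into six weeks. Gradients measure stability more directly, but core recovery is tricky to learn on a deadline, and two confocal days leave little room for troubleshooting.

1. In weeks one and two, make three independent, DNase-treated preps of wild type and variant, plus unstable P38A if available. Establish IP6 dependence with wild type using your neighbors' protocol, including no-dNTP and RT inhibitor controls. If they use melittin and late DNA persists without IP6, try 10 to 20 µg/mL, since low doses may leave enough membrane to protect the core.
2. In weeks three and four, compare equal p24 at 0, 1, 10, 40 and 100 µM IP6, measuring early and late DNA. Keep dNTPs around 50 µM each and omit ATP, since nucleotides at several millimolar can mask fragility. Check RT activity in lysed particles too.
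3. In week five, preincubate permeabilized particles at 37°C in low IP6 for 0, 30, 60 and 120 minutes, then add dNTPs and full IP6. Keep week six for repeats.

Normal RT activity with a greater IP6 requirement and faster decay during preincubation would make a good case for fragility. Low late DNA alone would not, because malformed or hyperstable cores can also cause that.

If wild type shows no IP6 response by the end of week two, switch to spinning particles through a detergent layer into sucrose gradients and compare the fraction of CA recovered in cores.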